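# A counterstain can miss strongly transduced neurons

Cells that strongly express a reporter sometimes lack the very stain used to select them for counting. In mouse sensory ganglia after high-dose intrathecal AAV9-GFP, some intensely GFP-positive neurons have no staining with NeuroTrace, a fluorescent Nissl stain. Three weeks after about 3.3 × 10^11 vector genomes per mouse, some dorsal root ganglion neurons are also replaced by nodules of satellite glial cells.

The usual approach is to outline neurons on the Nissl channel and then ask which contain GFP. This assumes that transduced and untransduced neurons are equally likely to be outlined. A bright neuron that is not outlined drops out of both the numerator and the denominator, which lowers the percentage transduced. Looking only inside the outlines will never reveal the omission. How much this changes the result isn't established, and the effect may be small, particularly when the count already exceeds 90%. Neurons that have been lost are a separate problem, because no channel can recover them.

Nissl stains mainly label ribosomal RNA, and one possible reason for the missing stain is that GFP overexpression disrupts protein synthesis. Alternatively, an immune or toxic response to GFP or the vector preparation may injure the neurons. The advice is the same either way:

- **Check your highest-expressing ganglia.** Use images in which GFP does not saturate and hide nuclei. Compare the percentage transduced from Nissl-only outlines with the percentage after adding GFP-positive, Nissl-negative neurons with visible nuclei to both numerator and denominator. If the gap is too small to change your conclusion, Nissl-only counting is fine for the neurons that remain.
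- **If the gap matters, first try that GFP search on all samples.** Report both values, because this correction is unvalidated and could bias upward by recovering only GFP-positive cells.
- **Assess damage separately.** Blind scoring of hematoxylin and eosin sections for mononuclear infiltrates and nodules that replace neurons is a workable way. If lesions are present, describe transduction as a percentage of surviving neurons.

Lesions are milder in trigeminal ganglia and negligible after the same dose given intravenously, which transduces far fewer sensory neurons. Whether Nissl loss or lesions occur with other serotypes, reporters, promoters or species, or at much lower doses, isn't established, so do not assume those conditions are safe.

By default, keep outlining on Nissl, but when expression is strong, treat the percentage as a possible underestimate. Look for GFP-positive neurons outside your outlines and for tissue damage before you report it.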